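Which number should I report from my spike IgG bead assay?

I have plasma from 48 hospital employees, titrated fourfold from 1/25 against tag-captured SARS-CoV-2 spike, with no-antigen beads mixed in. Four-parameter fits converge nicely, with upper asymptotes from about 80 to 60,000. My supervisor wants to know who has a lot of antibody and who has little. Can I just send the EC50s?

Sending those would risk putting someone whose signal never passes 80 above someone who reaches 60,000. EC50 only tells you where a person's signal has fallen halfway from their own maximum. You could shrink their entire curve a thousandfold without moving it.

Your asymptotes suggest that there is no common saturation level, so the upper wells contain useful information. Confirm this by plotting the raw curves together, and don't normalize them or constrain them to one Top.

Then subtract the no-antigen reading from each well. For each neighboring pair of dilutions, multiply the mean net signal by log10(4), and add up the pieces over the same range for everyone. Send that area under the curve as a relative score.

Also calculate log(spike signal / no-antigen signal) from your 1/100 wells. Evidence for these readouts comes from a narrow range of setups, so check both against an independent quantitative test, using Spearman correlation and a scatterplot to spot flattening among high responders. If the 1/100 score does equally well, you can skip full titrations next time.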